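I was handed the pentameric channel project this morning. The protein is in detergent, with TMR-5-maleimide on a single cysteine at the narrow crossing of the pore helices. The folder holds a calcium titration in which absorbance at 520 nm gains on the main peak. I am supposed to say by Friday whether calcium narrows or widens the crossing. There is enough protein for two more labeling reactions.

Rhodamines need freedom to align before they can stack and absorb at 520 nm. Mine have hardly any linker, so a wider, looser crossing could explain the gain. That effect is thinly documented, so I will treat the band as a state marker and check it against known states. I will label at 0.05 and 0.5 dye per subunit and compare anisotropies, since energy transfer between neighbors lowers anisotropy. If calcium raises only the heavy sample's value, I will report widening, and if it lowers it, narrowing. Either conclusion needs unchanged lifetimes to exclude quenching.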